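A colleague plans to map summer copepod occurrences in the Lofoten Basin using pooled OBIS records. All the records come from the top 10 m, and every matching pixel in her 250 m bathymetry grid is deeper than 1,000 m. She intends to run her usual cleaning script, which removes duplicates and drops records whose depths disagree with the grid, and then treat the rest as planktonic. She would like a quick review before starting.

The deepest sample here is at 10 m, while the shallowest seabed is more than 1,000 m down. That gap settles the review.

A script like hers deserves scrutiny when it is used on pooled northern European records that come mostly from shallow seas. There, about half of the records with a depth lie below the seafloor in their pixel, even though a coarse contour check rejects very few. Results differ between labs, so anyone with that kind of download should measure the loss on a random sample, flag failures instead of deleting them, and report the contour and pixel checks separately.

Her records cannot fail in that way. To be dropped as below the seafloor, a record must be deeper than its pixel, and each of hers has at least 990 m of water beneath it. The filter will remove nothing, so it cannot distort the map, and there will be no failures to flag. All the records are clearly above the bottom. She should run the script as written and map the copepods as planktonic.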